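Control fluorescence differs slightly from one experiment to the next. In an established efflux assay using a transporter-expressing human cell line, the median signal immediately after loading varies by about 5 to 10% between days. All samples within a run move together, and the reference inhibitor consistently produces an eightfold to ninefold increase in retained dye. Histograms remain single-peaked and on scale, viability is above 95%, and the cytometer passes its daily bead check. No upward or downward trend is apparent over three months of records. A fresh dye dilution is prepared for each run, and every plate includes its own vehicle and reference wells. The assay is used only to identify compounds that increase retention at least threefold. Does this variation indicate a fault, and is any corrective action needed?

No, this does not indicate a fault, and no corrective action is needed. A 5 to 10% difference between days is normal for a live-cell fluorescence assay. Small differences in the fresh dye dilution, cell number and loading time are enough to produce it, and they would move all samples in a run together, as you observe.

The meaningful measure is retention relative to the vehicle wells on the same plate, which cancels that shared variation. Your reference inhibitor holds steady at eightfold to ninefold, well clear of the threefold threshold, and there is no drift over three months.

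Continue to report fold increases against each plate's own vehicle controls and to log the reference response. As in any screen, a compound landing close to the cutoff deserves a repeat before it is classified. I would investigate only if the reference response fell persistently below its usual range, the loading signal began to trend, or the histograms developed a second peak.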